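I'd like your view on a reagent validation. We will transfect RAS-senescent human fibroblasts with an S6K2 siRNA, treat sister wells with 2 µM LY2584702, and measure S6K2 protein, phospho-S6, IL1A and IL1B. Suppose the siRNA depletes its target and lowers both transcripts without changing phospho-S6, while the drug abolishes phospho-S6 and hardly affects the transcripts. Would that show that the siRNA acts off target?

This test makes one kind of perturbation the referee for another, with a single marker connecting them. It works only if the marker follows the function you care about. Where it doesn't, two perfectly specific reagents can disagree, since taking a protein away and blocking its active site are different treatments.

You would be expecting the drug to match the siRNA on cytokines, and the siRNA to match the drug on phospho-S6. A sound siRNA could fail both demands, and you would discard a real finding.

Indeed, your supposed result is the expected one in RAS-induced senescence. Depleting S6K1 or S6K2 alone brings cytokines down with phospho-S6 largely preserved. LY2584702 suppresses the phosphorylation but has only a slight effect on IL1A and IL1B. Why remains unresolved, so don't take it as proof of a scaffolding role either.

Judge specificity with a second, independent siRNA or rescue by an siRNA-resistant construct, reading S6K2 protein and the transcripts. If you keep the drug arm, use phospho-S6 only to confirm drug activity, and expect a much smaller cytokine change than knockdown gives, possibly too small to detect.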